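# *Bordetella bronchiseptica* can survive the usual gentamicin dose in a short protection assay

Gentamicin protection assays usually kill extracellular bacteria with about 100 µg/mL for an hour or more. With *B. bronchiseptica* and a 30-minute treatment, complete killing takes roughly 1 mg/mL, although the evidence is anecdotal. The cause isn't established.

Even a few extracellular survivors matter because intracellular recovery is so low. After a one-hour infection of J774A.1 macrophages without centrifugation, followed by this treatment, expect to recover only about 0.01% of the wild-type inoculum. Bacteria lacking the cytotoxic effector BteA yield about twice as many colonies, so a small background can blur a real difference between strains.

By default, titrate gentamicin until no survivors are detectable. Expose the full inoculum of each strain, in assay medium without cells, to 0, 0.1, 0.3 and 1 mg/mL for your planned treatment time, then wash and plate. A dose is working when it leaves no colonies and the untreated control grows. Plate enough that the detection limit is far below your lowest intracellular count. This test confirms killing of free bacteria but doesn't rule out survivors attached to cells.

The macrophages must also stay intact, because damaged membranes let gentamicin reach internalized bacteria. With cytotoxic strains, start by both omitting centrifugation and limiting the multiplicity of infection to about 100 for a one-hour infection. Under these conditions, macrophages show no appreciable release of lactate dehydrogenase (LDH), though this evidence is also anecdotal. To tell whether your cells stay intact, measure LDH in the medium before lysis and look for levels close to those of uninfected wells.

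The dose and recovery figures apply to strain S798 and its derivatives in J774A.1 assays. Whether they carry over to other isolates, other *Bordetella* species or primary macrophages isn't established, and neither is whether 1 mg/mL spares all internalized bacteria. The usual protocol remains appropriate for susceptible *E. coli* and *Shigella*.

Let the kill test decide your dose. If 100 µg/mL leaves no colonies, keep it. Otherwise, use the lowest dose that clears every strain. If none does, extend the exposure, repeat the kill test and confirm that LDH stays low before you compare strains.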